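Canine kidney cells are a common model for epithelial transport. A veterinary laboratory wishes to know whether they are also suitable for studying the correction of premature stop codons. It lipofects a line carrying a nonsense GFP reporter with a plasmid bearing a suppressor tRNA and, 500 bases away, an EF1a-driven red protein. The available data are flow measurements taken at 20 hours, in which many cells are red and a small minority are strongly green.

A quick report would conclude that these cells take up DNA well but seldom support suppression, blaming the cells for what may be a property of the vector. The tRNA is transcribed by Pol III, and a strong Pol II cassette on the same plasmid can reduce the responding fraction severalfold, to below 2% at this time point. The marker and the remaining responders can look entirely normal. Tandem and convergent arrangements are both affected, so reversing the insert offers little hope.

A fair assessment takes five steps.

1. Place the tRNA gene on its own plasmid and supply the marker by co-transfection. Examine the backbone for further Pol II cassettes, including mammalian resistance genes.
2. Where a single vector is unavoidable, build a version with a weaker marker promoter for testing.
3. Provide initially for ten times fewer positives from a combined vector than from the tRNA alone. Divide the events wanted by the product of positive fraction and recovery. Thus 6,000 events at 1% positive and 60% recovery call for one million cells.
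4. Transfect the tRNA-only plasmid, the combined vector and the two-plasmid mixture at equal copy numbers, making up the mass with promoterless DNA. Include the marker alone to establish background readthrough, and a combined vector with an inactive Pol II cassette to distinguish activity from added length.
5. Sample early, for instance at 12 hours, and at the intended endpoint. Report the green percentage of all live cells separately from intensity, and size later experiments from that percentage.

If both removing and inactivating the cassette raise the percentage, the original vector understated what the cells can do. This check matters because the evidence comes from a single human line, closely spaced promoters and times up to 20 hours, with tRNA output inferred from readthrough. Whether it extends to dog cells or to integrated tRNA genes is unknown.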